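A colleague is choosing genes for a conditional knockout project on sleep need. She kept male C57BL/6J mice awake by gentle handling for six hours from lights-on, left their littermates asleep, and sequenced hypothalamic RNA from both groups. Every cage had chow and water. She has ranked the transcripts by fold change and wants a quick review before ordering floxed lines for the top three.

Hold the order, because the ranking may include hunger genes. Mice kept awake can lose about 5% of their weight despite available chow. Laboratories differ, with intake staying flat or more than doubling, so first measure your own animals' intake and compare their weights with two baseline days at the same hour.

If weight drops, pair-feeding is insufficient. Add fasted mice allowed to sleep, or supplement during deprivation. If intake climbs, match it or remove both groups' food, still checking weight for a deficit. Favor genes that differ from both fed and fasted sleepers, or persist with supplementation.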